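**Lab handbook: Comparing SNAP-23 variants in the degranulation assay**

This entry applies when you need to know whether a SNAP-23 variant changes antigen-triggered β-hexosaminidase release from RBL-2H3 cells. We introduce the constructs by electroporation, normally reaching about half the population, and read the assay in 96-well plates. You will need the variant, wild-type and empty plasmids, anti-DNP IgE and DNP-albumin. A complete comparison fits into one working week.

1. Verify that each plasmid has a mammalian neomycin-resistance cassette. You will be removing nonexpressing cells, whose secretion otherwise hides about half of any effect.
2. Pulse about 6 million cells in 600 µl DMEM with 25–50 µg DNA, starting at 250 V and 950 µF. Prepare at least double the usual cuvettes, because many cells will die.
3. Culture without G418 for 24 hours so that cells recover and express resistance.
4. **Treat all groups, including empty vector, with 0.6 mg/ml G418 from hour 24 to hour 48.** This matters most, because one day can deliver nearly 90% expressing cells. Identical treatment keeps drug effects out of the comparison.
5. Wash, replate equal viable numbers and sensitize, since survival may differ between constructs.
6. Calculate supernatant/(supernatant + lysate) activity with and without antigen, so that leakage is not mistaken for stimulated secretion.
7. On first use, check enrichment by flow cytometry with a resistant EGFP plasmid, because these conditions have had little independent testing. If purity is poor, adjust the dose while keeping the timing.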